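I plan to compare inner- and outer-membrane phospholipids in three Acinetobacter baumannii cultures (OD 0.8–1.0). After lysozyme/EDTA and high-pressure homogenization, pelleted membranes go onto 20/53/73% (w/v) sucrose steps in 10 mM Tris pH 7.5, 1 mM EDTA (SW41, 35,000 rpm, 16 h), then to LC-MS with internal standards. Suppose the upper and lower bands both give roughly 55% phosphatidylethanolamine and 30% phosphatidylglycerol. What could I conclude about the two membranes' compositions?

Let's start with what puts a membrane in each band. The 53% (w/v) step has a density of about 1.20 g/mL. In E. coli or Salmonella, inner membrane, at roughly 1.15 to 1.17, stops above it, while outer membrane, at roughly 1.22 or more, passes through to the 73% cushion. We are therefore relying on the outer membrane being dense enough to cross that middle step.

A. baumannii makes lipooligosaccharide without O-antigen, and its outer membrane tends to run lighter than this enteric recipe assumes. Much of it can stay with the inner membrane at the 20/53% interface, while the lower band collects denser fragments, possibly including both membranes attached to residual wall. We could still see two tidy bands, because a step gradient concentrates material at its interfaces whatever its identity.

How much mixing would matter? Suppose the true phosphatidylethanolamine contents were 45% and 65%. If the bands drew their phospholipid from the two membranes in 60:40 and 40:60 proportions, we would measure 53% and 57%, both roughly your 55%. That takes severe mixing, but severe mixing is a realistic outcome with this species on these steps. Internal standards would not reveal it, and all three cultures would reproduce it.

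So we could conclude that the recovered membrane material is about 55% phosphatidylethanolamine and 30% phosphatidylglycerol, but not that the two membranes have the same composition. The likeliest explanation for the match is incomplete separation. We should lower the middle step to about 45%, giving 20/45/73%, or locate the membranes on a continuous gradient. Before LC-MS, we should assay both bands for NADH oxidase as the inner-membrane marker and for lipooligosaccharide and OmpA as outer-membrane markers. If those partition strongly into opposite bands and the lipids still match, we can call the two membranes similar in these major classes.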